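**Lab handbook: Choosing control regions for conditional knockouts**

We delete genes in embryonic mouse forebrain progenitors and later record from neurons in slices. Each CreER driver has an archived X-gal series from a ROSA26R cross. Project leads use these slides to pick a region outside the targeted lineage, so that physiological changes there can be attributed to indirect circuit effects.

An unstained region may contain mutant descendants, which would undermine that attribution. Qualify it as follows.

1. **Check recombination first.** ROSA26R labels most adult forebrain neurons with suitable drivers. Confirm Cre activity before the relevant neurons are born, remove any driver neomycin cassette and compare pulses on successive days, because weak or late recombination leaves gaps.
2. **Cross separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ.** ROSA26R seems to miss some Fgf8-CreER and Fgf17-CreER neurons, even at E18.5. The evidence is qualitative, the cause is unknown and labs' results conflict, so test each driver. Keep both reporters because Tau misses progenitors.
3. **Match ages and section levels, using the knockout's tamoxifen schedule.** Tau-only label then suggests a ROSA26R false negative and disqualifies the region.
4. **Co-stain Tau sections at about six weeks.** Sparse label could include most of the rare subtype you record.
5. **Verify unexpected label.** No-tamoxifen controls reveal leakiness, and Cre in situ hybridization reveals other sources.
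6. **Log blanks as "no contribution detected."** Include driver, timing and reporter, since the finding depends on all three.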